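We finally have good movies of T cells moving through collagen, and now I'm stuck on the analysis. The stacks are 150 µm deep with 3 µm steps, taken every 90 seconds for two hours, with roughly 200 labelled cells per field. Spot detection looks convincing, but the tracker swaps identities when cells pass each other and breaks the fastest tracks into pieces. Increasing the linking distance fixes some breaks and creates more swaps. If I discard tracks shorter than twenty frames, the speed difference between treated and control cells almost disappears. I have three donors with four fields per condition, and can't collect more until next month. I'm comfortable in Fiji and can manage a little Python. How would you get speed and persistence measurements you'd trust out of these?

I'd retrack with motion prediction, validate by hand, and use measurements that tolerate broken tracks. Drop the twenty-frame filter, since it selectively removes fast cells, though tracking errors could also be inflating the unfiltered difference.

1. Check voxel calibration and correct drift, ideally against stationary features.
2. Hand-track about twenty cells per condition, blinded and across donors. Choose them randomly, then add some fast cells and crossings as a stress test.
3. Compare TrackMate's Kalman and LAP trackers against these, since T cells can turn enough in 90 seconds to defeat prediction. Start around 25 µm for linking, allow one missing frame, and disable splitting and merging. Use identical settings for both conditions.
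4. In Python, cut tracks wherever cells come within about 10 µm, because swaps do more harm than breaks.
5. Calculate speed from all consecutive-frame steps in each field. I'd use XY, as Z is less precise.
6. Measure persistence by directional autocorrelation over lags of one to five frames. Avoid straightness ratios, which depend on track length.
7. Average fields within each donor and plot the three paired differences, since your n is three.

Repeat with linking distances of 20 and 30 µm and minimum lengths of three, five and ten frames. I'd trust an effect that survives this and matches the manual tracks. Otherwise, expand the random manual sample and report that.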